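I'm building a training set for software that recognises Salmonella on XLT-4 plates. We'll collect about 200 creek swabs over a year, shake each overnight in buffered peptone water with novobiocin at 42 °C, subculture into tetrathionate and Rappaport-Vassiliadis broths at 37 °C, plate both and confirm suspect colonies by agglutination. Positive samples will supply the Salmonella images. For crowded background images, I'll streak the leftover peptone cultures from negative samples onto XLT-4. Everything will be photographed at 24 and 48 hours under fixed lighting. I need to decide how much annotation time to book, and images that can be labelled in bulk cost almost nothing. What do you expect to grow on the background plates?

Start with what those leftover cultures have been through. Peptone water revives injured cells, but novobiocin suppresses Gram-positive bacteria and some Proteus, while 42 °C discourages many creek organisms. Salmonella tolerates both, so your first broth is already a selective enrichment.

Now consider what a negative result means. It says that you recovered no Salmonella after a second enrichment. Tetrathionate and Rappaport-Vassiliadis broths suppress competitors, but their inhibitors also stress Salmonella, and some strains cope poorly. Running them at 37 °C softens that stress, yet also helps competitors overtake it. A strain could therefore multiply well in the peptone and be lost afterwards. Using two broths reduces this risk without removing it, and streaking the leftovers bypasses the very step responsible.

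Could the plates instead be nearly empty? XLT-4 is strongly selective, but an overnight creek culture should contain plenty of tolerant Enterobacter, Klebsiella, Citrobacter and Escherichia coli. Proteus is unlikely to dominate, because the detergent in the agar inhibits it. Novobiocin carried over on a loop should be too dilute to matter.

Could colour settle the labels? Some Citrobacter can blacken, especially by 48 hours, while acid from crowded neighbours can weaken blackening in Salmonella. Fixed lighting cannot resolve that overlap. Labelling everything as background could thus teach your software to ignore real targets.

I expect mostly crowded yellow or cream coliform growth, with some dark mimics and genuine Salmonella on a minority of the supposedly negative plates. I am confident about the coliforms and think some Salmonella more likely than not, though I cannot give a reliable frequency. Book time to review every background plate individually, reserving bulk labels for those without suspect colonies at either reading. As your one check, purify black or pink suspects and confirm them by agglutination while the plates are fresh, withholding unresolved images from training.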